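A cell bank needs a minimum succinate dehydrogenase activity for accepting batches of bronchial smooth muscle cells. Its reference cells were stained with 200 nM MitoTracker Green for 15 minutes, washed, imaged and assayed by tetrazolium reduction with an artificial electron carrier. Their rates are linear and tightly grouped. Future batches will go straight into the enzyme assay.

Question 1. Can these rates set the cutoff?

No. MitoTracker Green can suppress activity despite washing and the carrier, so the cutoff would probably admit weak batches. Linearity does not exclude inhibition.

Question 2. How should the bank set it?

It should use unlabelled sister cultures. Evidence is sparse and no general correction exists, so stained cells should run alongside to reveal the bias.

Question 3. What if it also needs each cell's mitochondrial volume?

It should use matrix-targeted GFP, verify activity against unlabelled cells and establish fresh volume references, since GFP volumes can exceed dye volumes.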